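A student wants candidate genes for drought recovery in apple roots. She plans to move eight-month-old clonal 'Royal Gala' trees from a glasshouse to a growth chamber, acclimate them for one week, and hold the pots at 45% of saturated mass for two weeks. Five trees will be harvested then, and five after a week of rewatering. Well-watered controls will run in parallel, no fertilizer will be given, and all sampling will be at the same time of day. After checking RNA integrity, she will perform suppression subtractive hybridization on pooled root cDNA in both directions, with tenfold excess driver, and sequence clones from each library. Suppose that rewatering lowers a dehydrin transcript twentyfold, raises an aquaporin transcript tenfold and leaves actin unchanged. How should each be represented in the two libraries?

Subtractive hybridization enriches transcripts that are more abundant in the tester than in the driver. Shared sequences pair with the excess driver and are not amplified exponentially. The recovered trees are a week older, but this adds only about 3% to their age, which is very unlikely to produce ten- or twentyfold changes, and the parallel controls allow candidates to be checked. Because the method also equalizes abundance, clone counts will not measure fold change.

Dehydrin should therefore be enriched in the drought-minus-recovery library, and aquaporin in the recovery-minus-drought library, with each rare or absent in the other. Actin should be depleted from both, appearing only as occasional background clones.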